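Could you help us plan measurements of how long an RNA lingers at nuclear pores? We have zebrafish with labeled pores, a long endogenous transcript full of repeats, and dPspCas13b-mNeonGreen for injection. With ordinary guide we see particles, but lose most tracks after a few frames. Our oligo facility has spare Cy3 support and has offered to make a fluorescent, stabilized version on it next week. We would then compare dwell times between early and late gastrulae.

Decline that support, because it puts Cy3 at the 3′ end, on the direct repeat that dPspCas13b must recognize. You could lose your particles altogether. Request ordinary support and 5′ Cy3 on the spacer, optionally with three terminal 2′-O-methyl phosphorothioate nucleotides there, leaving the repeat untouched. This should improve contrast, which matters because broken tracks shorten apparent dwell times. The supporting evidence is modest, so first compare it with plain and non-targeting guides and verify particles by FISH. Then track in mNeonGreen, since Cy3 dots can be nonspecific.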